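Samples keep changing for as long as their active ingredients remain together. Blood drawn into citrate won't clot, for instance, yet its platelets still clump while the tube turns on a mixer. After a few hours, a normal count can read low.

Likewise, cooling a finished DNA-copying reaction to digest spare primers leaves the polymerase Dpo4 working, and it extends paired primers into unwanted duplexes. Both tubes are treated as settled while their contents are still active.

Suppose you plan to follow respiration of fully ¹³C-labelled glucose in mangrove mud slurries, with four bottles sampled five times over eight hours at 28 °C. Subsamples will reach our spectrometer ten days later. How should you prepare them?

Those ten days are your time on the mixer, and microbes with spare glucose resemble the polymerase with spare primers. Any ¹³CO₂ made in transit will be counted as incubation respiration. Mercuric chloride is the customary answer, but even heavy doses can fail in seagrass sediment, and we suspect the same of mangrove mud.

Test beforehand by adding label to poisoned slurry water and comparing immediate with ten-day readings. If excess ¹³C rises, improve fixation or shorten storage. Then, at every time point including zero, seal 3 ml with at least 50 µl of saturated mercuric chloride and freeze 2 ml unpoisoned. Ship that portion frozen for glucose analysis. Reject and report vials whose excess ¹³C exceeds six times the labelled glucose consumed, beyond measurement error.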